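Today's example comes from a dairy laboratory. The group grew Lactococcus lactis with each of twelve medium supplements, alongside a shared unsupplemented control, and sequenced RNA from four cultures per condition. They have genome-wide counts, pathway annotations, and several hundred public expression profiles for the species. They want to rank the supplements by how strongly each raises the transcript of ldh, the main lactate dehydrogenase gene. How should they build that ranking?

Begin by identifying what is being ranked, because that decides whether ordinary fold changes will do. Here you are ranking supplements, and every entry is a measurement of the same gene.

Why does that matter? Bacterial genes differ in how widely their expression ranges across conditions, a property called transcriptional plasticity. When you rank different genes against each other for pathway enrichment, habitual movers rise to the top and tightly constrained genes get buried. In that situation, you would estimate plasticity from those public profiles and regress it out of the fold changes first.

But ldh brings the same general variability to all twelve comparisons. There is no difference between genes that could favor one supplement over another, so we go ahead with the usual analysis.

First, check library quality and confirm that replicate cultures resemble each other. Make sure that ldh has enough reads for a reliable estimate.

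Second, give the complete count matrix to DESeq2, with supplement as the factor and a batch term if the design needs one. Keep the other genes in at this stage, since normalization and dispersion estimation depend on them.

Third, contrast each supplement with the control, and extract the log2 fold change, standard error, and P value for ldh. Correct those twelve P values for multiple testing.

Fourth, sort the supplements from highest fold change to lowest. Plot each with an approximate 95% confidence interval, which is the estimate plus or minus 1.96 standard errors.

Finally, if the leaders are close, contrast them directly, and confirm your choice by quantitative PCR on fresh cultures.

You can read the answer at face value. A log2 fold change of two means about four times the control's relative transcript level, and that increase is exactly what the group asked about.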